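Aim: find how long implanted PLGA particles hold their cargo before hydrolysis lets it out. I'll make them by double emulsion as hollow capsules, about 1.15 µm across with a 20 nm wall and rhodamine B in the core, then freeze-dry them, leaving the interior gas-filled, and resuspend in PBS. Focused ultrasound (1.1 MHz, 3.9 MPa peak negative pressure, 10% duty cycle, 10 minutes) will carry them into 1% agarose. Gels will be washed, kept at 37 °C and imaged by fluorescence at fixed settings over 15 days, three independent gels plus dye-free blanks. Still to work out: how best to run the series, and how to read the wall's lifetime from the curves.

Let's first ask whether the wall survives delivery. With a 575 nm radius and 20 nm thickness, wall stress is roughly 14 times the applied pressure, or about 55 MPa, already around PLGA's strength. The mechanical index is about 3.7, and we apply 60 seconds of sound, some 66 million cycles. These gas-filled capsules will cavitate, which is what drives them into the gel, so we should expect most implanted walls to be cracked or fragmented.

Now we compare clocks. Hydrolysis takes weeks, exposed core dye dissolves in seconds to minutes, and free dye crosses a millimetre of gel in roughly an hour. Washing will remove much of the cargo, leaving mainly dye sorbed to or embedded in polymer. That residue could fade slowly and convincingly mimic a lasting wall.

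So we can't read wall lifetime from these curves, which will mostly show dye leaving damaged shells and fragments. We should first compare sonicated and unsonicated suspensions by electron microscopy and by dye in the filtrate. Then we run the series alongside unsonicated capsules cast into agarose, assaying washes and buffer from the first minutes onward. That arm gives intact-capsule retention, though attributing release to hydrolysis also requires tracking polymer molecular weight.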